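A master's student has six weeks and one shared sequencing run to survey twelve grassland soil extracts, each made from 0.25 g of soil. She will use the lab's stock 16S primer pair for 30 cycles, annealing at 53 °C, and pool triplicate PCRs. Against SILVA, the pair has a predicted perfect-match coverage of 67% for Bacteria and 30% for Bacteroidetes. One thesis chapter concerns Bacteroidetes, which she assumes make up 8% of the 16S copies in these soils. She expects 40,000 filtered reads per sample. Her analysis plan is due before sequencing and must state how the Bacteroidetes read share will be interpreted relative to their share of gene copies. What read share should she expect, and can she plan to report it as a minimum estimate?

The tempting calculation multiplies 8% by 30/67 to give 3.6%. It assumes that every mismatched template fails and that these soils resemble SILVA. Neither is secure, since coverage counts database entries, whereas a few abundant soil lineages could all match or all miss.

The annealing step also matters. For typical 16S primers, 53 °C is fairly permissive, so a single internal or 5′ mismatch often costs little. Once a template has been copied, its descendants carry the primer sequence, and the penalty does not compound through all 30 cycles. Mismatches near the 3′ end could cause severe loss, but the coverage figures do not say where they lie. Low coverage therefore signals a risk of undercounting without establishing it.

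Depth is no obstacle, because 8% of 40,000 is 3,200 reads. Pooling triplicates reduces random variation but leaves systematic bias intact.

A minimum would require confidence that the net bias is downward. Yet read shares are relative, so poor recovery of other groups raises the Bacteroidetes share. A third of bacterial database entries also mismatch, and extraction is itself selective. Bacteroidetes generally lyse more easily than spores and many Actinobacteria, so they may already be enriched in the extracts. These effects could offset or exceed any primer penalty.

If her assumed 8% is right, she should plan for a share of that order, roughly 3,000 reads per sample, with low confidence in the exact figure and no basis for forecasting 3.6%. That it cannot be called a minimum is much more certain. The plan should report uncorrected relative read abundance, specific to this extraction and primer pair, which may lie above or below the true share of gene copies.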